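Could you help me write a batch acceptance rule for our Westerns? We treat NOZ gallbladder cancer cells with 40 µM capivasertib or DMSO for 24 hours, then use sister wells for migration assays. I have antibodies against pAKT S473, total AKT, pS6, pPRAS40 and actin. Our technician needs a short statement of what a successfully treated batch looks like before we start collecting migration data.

Use this wording: "Pass if pS6/actin is reduced relative to matched DMSO, confirmed by pPRAS40, with even loading. Reduced total AKT is allowed but not required."

It is tempting to demand constant total AKT too, but a day of capivasertib at this dose can lower the protein itself. That demand could discard your successful treatments and favor weak ones.

Judge loading by actin. For each band, divide treated band/actin by DMSO band/actin. Avoid relying on pAKT/total AKT, since halving AKT doubles that ratio without any increase in pAKT.

Run about three independent pilots, checking viability alongside. Expect pAKT to rise even though the drug-bound kinase is inactive, but let the pilots set its direction, because it can fall in some settings. Derive numerical limits from the treated samples and the scatter among DMSO replicates. Make sure treated pilots pass and DMSO against DMSO fails, then fix the limits before measuring migration.

Tell your technician that weaker AKT and pS6 with intact actin fits the drug response, whereas fading of every band suggests underloading, degradation or cell death.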